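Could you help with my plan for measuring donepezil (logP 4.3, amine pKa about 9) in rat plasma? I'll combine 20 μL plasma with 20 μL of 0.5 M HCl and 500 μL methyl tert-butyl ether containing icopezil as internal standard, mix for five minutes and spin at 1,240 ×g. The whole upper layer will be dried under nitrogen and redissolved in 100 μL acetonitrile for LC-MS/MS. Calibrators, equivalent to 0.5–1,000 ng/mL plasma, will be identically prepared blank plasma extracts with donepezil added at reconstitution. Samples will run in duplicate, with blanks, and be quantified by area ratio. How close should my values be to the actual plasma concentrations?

I picture a donepezil molecule in the plasma, mostly protonated already but with enough neutral form in equilibrium to move readily into ether. Then an equal volume of 0.5 M HCl arrives. That makes about 0.25 M acid, well beyond plasma's buffering capacity, and the pH falls to roughly 1. With a pKa near 9, only about one molecule in a hundred million is now neutral. The logP of 4.3 describes that neutral form, so it no longer tells me where the drug goes.

During five minutes of mixing, the cation stays in the water or with the denatured protein. Could the large ether volume or chloride ion pairing rescue it? The solvent ratio is only about twelve to one, and I would need a distribution ratio near one for good recovery. An amine hydrochloride in this ether should fall far short. After the spin, most of the donepezil is in the layer that gets discarded.

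Next I ask whether the calibration sees that loss. The calibrator donepezil is added at reconstitution, so it never meets the acid partition and is fully recovered. Icopezil, also a basic amine, will be pulled into the acid, but equally in samples and calibrators. Its loss therefore cancels between them and leaves the donepezil loss uncorrected. Duplicates could agree and the curve could be linear, although a weak icopezil peak would be a warning.

I expect your values to be far too low, probably by tenfold or more, with many below the quantification limit. I would replace the HCl with a base, such as dilute sodium hydroxide or carbonate, to reach about pH 11. I would also spike calibrators and QCs into plasma before extraction, then confirm recovery by comparing pre-extraction and post-extraction spikes.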